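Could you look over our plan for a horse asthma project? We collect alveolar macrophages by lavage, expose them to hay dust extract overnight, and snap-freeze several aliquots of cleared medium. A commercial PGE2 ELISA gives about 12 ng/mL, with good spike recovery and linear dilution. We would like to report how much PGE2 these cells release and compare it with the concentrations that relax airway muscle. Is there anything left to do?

Yes, have your spare aliquots measured by liquid chromatography with tandem mass spectrometry (LC-MS/MS), because your comparison needs an absolute concentration. Activated macrophages release other cyclooxygenase products that the antibody may count as PGE2. Those lipids can dilute linearly and leave spike recovery intact, so your checks cannot exclude an overestimate.

Ask the facility to add a known 2–3 ng of deuterated PGE2-d4 per mL before solvent extraction, which corrects for losses. They should use a C18 column and negative mode, following m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. PGD2 shares the first transition, so authentic standards must show separate peaks. Include medium blanks and known spikes. Read the PGE2/PGE2-d4 area ratio against a standard curve from the same run, divide by the original volume, and use that concentration for the muscle comparison.

Evidence for the bias is mixed, and it may not apply to horse cells. Check by dividing each ELISA value by its paired LC-MS/MS value. Ratios near one would support your kit under these conditions. Until then, report the 12 ng/mL as immunoreactive prostaglandins.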